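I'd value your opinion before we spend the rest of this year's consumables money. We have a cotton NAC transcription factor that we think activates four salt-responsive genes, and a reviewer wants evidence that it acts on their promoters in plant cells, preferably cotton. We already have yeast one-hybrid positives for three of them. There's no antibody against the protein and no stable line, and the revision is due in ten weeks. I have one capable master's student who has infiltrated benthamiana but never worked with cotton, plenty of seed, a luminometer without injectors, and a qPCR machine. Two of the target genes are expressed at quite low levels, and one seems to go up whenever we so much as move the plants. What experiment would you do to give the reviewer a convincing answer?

I'd do a dual luciferase transactivation assay, first in benthamiana to secure a result, then in cotton cotyledons. Comparing normal promoters with versions mutated at the NAC binding sites makes it convincing, and with your yeast data it supports direct action without an antibody or stable line. It also avoids relying on qPCR of two scarce transcripts and one that responds to handling.

Clone all four promoters, including the fragments that worked in yeast, into pGreenII 0800-LUC, which carries a Renilla control and needs pSoup in Agrobacterium. Test each with 35S-driven NAC and with a GFP control effector, and include an unrelated promoter. Order site mutants now for your best two yeast positives. In benthamiana, use GV3101, start at a final OD600 of about 0.5 for the effector and 0.1 to 0.2 for the reporter, harvest at two to three days, and use six plants in each of three independent experiments. Buy a glow-type kit such as Dual-Glo, whose stable signal needs no injectors.

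Allow three weeks for cloning, three for benthamiana and two more to finish cotton, leaving two for writing. Sow cotton weekly from now so your student can practise syringe infiltration of 7 to 10 day old cotyledons with a 35S luciferase control. Expect much lower signals, and pilot this before buying reagent in bulk. GV3101 can be weak in cotton, so include EHA105 and LBA4404 in the pilot, at a total OD600 of 0.8 to 1.0, sampling on days three to five. LBA4404 tends to give the most signal but also the most wound response, which could mask activation of stress promoters. I'd use EHA105 with 0.01% Tween 20 throughout the cotton work, unless your two weak promoters need LBA4404. If Renilla isn't well above background by week four, try cotyledon protoplasts with PEG transfection.

Put the NAC and control on opposite cotyledons or leaf halves of the same plant, so both get identical handling. The touchy promoter may still have a high baseline, so don't let the paper depend on it. If activation is weak throughout, add a salt treatment, as some NACs need stress to become active.

If cotton fails, submit the benthamiana data with an EMSA, or with qPCR after silencing the NAC by VIGS in salt-treated cotton, which you'd need to start by week four. I wouldn't spend the money on tagged ChIP with this deadline.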